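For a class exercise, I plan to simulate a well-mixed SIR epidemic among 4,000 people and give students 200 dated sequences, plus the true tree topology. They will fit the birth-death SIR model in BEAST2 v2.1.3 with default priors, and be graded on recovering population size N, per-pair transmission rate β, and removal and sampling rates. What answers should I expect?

The obvious worry is a wrongly reconstructed topology, but you are supplying the true one. More relevant is that two graded quantities multiply together to set early growth. Parameters linked like this can compensate for each other, so large opposing errors can survive in a convincing fit.

Here, careful students may report N near 20,000 and β near a tenth of your value, alongside good removal and sampling rates. This setup can err that way even with a fixed topology and converged chains, for reasons still unexplained. You would be penalizing correct work.

Experience elsewhere is mixed, so run several simulated datasets yourself first. If the gap appears, grade the BEAST2 output on removal and sampling only. For N and β, have students use approximate Bayesian computation, scoring about ten simulated trees per proposal against their time-scaled tree with a tree-shape kernel. It should land much closer on those two, though less close on the other rates.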